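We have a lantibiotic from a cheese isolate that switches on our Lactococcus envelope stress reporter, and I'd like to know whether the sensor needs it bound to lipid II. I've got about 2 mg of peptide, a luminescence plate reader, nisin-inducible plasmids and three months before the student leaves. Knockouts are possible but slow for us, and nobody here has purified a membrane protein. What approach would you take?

I'd test whether blocking access to lipid II shifts the reporter's dose response in whole cells. That needs no knockouts or purified sensor, and well under 1 mg of peptide if it is reasonably potent.

First run eight twofold dilutions around the MIC in 100 µL cultures, extending lower if needed, reading light and OD for two hours. Repeat after ten minutes with vancomycin at roughly 0.25 to 4 times its MIC. Vancomycin antagonizes nisin this way, though it may not block your peptide. It can also induce the reporter, so include it alone, with nisin as a positive control and a constitutive reporter for toxicity.

Next, buy or borrow lipid II and premix it with peptide at one to fourfold molar excess, using phosphatidylglycerol and vehicle as controls. Specific loss of activity supports binding. Order it now, and use low-binding tubes.

If both experiments raise the half-maximal dose (EC50), you can argue that activation depends on lipid II, but the sensor could still be detecting the resulting damage. Induction well below inhibitory doses would favor direct sensing, although proof needs biochemistry.

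If vancomycin's background is too high, try masking with the nisin 1-12 fragment, which binds lipid II without forming pores. I'd skip the inducible plasmids, since nisin binds lipid II and your peptide might activate NisK. Lipid II levels are also hard to shift, and overproducing a target-consuming enzyme can dim a reporter nonspecifically despite normal growth. That may not hold in Lactococcus, so if you try it, check for an EC50 shift that is absent with an inducer binding another target.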